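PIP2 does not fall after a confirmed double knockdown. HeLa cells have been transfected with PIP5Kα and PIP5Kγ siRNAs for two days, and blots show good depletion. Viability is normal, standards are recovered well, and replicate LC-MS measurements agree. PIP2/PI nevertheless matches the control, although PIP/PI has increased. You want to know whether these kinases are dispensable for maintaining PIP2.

This pattern arises either when cells maintain PIP2 and accumulate PIP, or when PI and PIP2 decline together while PIP stays put. The reported fold change is the lipid's change per cell divided by PI's, so losing 20% of PI multiplies every ratio by 1.25. Combined knockdown can reduce PI in viable cells, though the cause and frequency are unknown. Good recovery and reproducibility cannot separate these explanations.

**Check the denominator first.** Normalize PI only to its internal standard, and compare equally seeded cultures from the same experiment. Consult counts or protein to distinguish reduced growth from reduced PI content. If the confidence interval rules out a shift that would affect your conclusion, retain the ratios for their precision.

**Recalculate if stability is not established.** Express each lipid relative to its standard and an independent input measure, and stop treating ratios to PI as amounts.

**Test the replacement.** Total protein, loading controls and other phospholipids can all be too noisy. Take the coefficient of variation (CV) from controls and calculate n ≈ 16 × (CV/d)², the replicates per group needed to detect a fractional change d with 80% power. A CV of 0.30 and a change of 0.20 would demand 36. Record an unresolvable change as undetermined.

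**Shorten the perturbation.** Run a pan-PIP5K inhibitor dose series for about 30 minutes and repeat the PI check. Falling PIP2 and rising PIP with steady PI support a PIP5K contribution. Establish doses in cells, where micromolar levels, at least a thousandfold above those for purified enzyme, may be necessary. Watch for PI shifts near the solubility limit. Verify with another compound, although close analogues can share off-target activity.

**Investigate compensation last.** Once PIP2 abundance is shown to be maintained, blot the remaining isoforms, since depleting one can increase another.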